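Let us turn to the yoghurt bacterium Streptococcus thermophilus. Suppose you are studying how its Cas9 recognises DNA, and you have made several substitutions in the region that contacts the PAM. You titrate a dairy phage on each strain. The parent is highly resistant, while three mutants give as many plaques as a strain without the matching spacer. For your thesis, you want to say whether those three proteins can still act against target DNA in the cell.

You cannot tell yet. The parent's huge effect makes plaques look sensitive, but a weakened system may give no phage protection and still hinder an incoming plasmid. The likely reason is that a plaque grows through many infection cycles, which mask partial defence. A colony depends on a plasmid establishing itself in one cell. So measure transformation.

First, build three plasmids on a backbone that replicates in your host and is compatible with anything already there. One is empty, one carries the protospacer with a functional PAM, and one differs from that target only by a known escape mutation for this Cas9.

Second, make sure Cas9 and its RNAs are present before the DNA arrives. If expression is inducible, induce before making the cells competent. Treat the parent and the no-spacer strain alike.

Third, electroporate each plasmid into its own aliquot and select for it. Start with about 10 ng, and use more if your host gives too few colonies. Do this with at least three independent batches.

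Fourth, work out colonies per microgram, and calculate I = log10(empty efficiency / target efficiency) within each batch. That cancels differences in competence. Subtract the no-spacer value to correct for the quality of the plasmid preparations.

Fifth, check your controls. The parent must clearly reject the target, and the escape plasmid must transform like empty vector in every strain.

Now judge each mutant against the scatter around the no-spacer baseline. Any reproducible, target-specific reduction is activity, however far below the parent it falls. Call a mutant dead only if its confidence interval includes zero and excludes a modest effect, say 0.5, or threefold. Repeat anything ambiguous. That margin is only a suggestion, and dead means undetectable under these conditions.

The evidence for this sensitivity advantage is thin and comes from E. coli type I-E, so check it in your organism with a known weakened control.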